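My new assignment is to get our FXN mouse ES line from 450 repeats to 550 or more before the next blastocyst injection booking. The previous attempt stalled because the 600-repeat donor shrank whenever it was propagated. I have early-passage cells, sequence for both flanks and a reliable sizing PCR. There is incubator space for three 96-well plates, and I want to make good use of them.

Those plates should go to cells cut with wild-type Cas9. Sparing the flanks with D10A is tempting, but what works for C9orf72 could leave me with no longer FXN clones. I will electroporate ribonucleoprotein aimed at one site about 15 bp outside the repeat and fill the plates with colonies. Most should remain at 450, with perhaps 3% picking up another 100–240 units, which I will verify by long reads. That estimate is shaky and labs disagree, so I will check plate one before promising an injection date.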